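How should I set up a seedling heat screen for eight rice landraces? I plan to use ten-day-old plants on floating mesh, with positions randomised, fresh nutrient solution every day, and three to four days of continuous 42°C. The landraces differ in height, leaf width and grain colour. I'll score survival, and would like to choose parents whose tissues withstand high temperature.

Hot spots in the chamber are the usual complaint, but randomising stops them from systematically favouring one landrace.

The less obvious issue is that differently built plants will spend days evaporating into hot air. Whenever outflow can exceed inflow, those that leak slowly last longer, however abundant the source, and a test of endurance becomes partly a test of water economy.

Your landraces may well differ in transpiration relative to root uptake. In moderately dry air, a thrifty one could top the ranking, while a thirsty one with excellent cellular defences gets thrown out.

Floating on solution does not protect young rice from this. Over several days near 42°C, more seedlings survive at saturation than at 65% relative humidity, probably because avoiding dehydration matters more than evaporative cooling. So screen all eight at both settings. Find an exposure that gives partial survival, then do three independent runs of about 50 plants per landrace per humidity, counting after ten days of recovery. Measure stomatal conductance under heat too. A landrace that excels only at 65% is probably a water saver. For your purpose, choose those that stay ahead in saturated air.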